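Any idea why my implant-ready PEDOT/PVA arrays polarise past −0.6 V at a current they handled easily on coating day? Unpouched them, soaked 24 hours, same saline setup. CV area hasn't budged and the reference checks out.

Most likely, drying and sterilisation have lowered the charge injection limit. Expect this if your coating is PEDOT/PVA-taurine and went through ethylene oxide. CV area can miss it because a slow sweep reaches charge that a short pulse can't. Remeasure the limit on sterilised, rehydrated arrays at your intended pulse width and use that as your pre-implant baseline.

The mechanism is uncertain. To narrow it down, take a soaked array that hasn't been cycled since unpouching, measure its open circuit potential, and overlay its voltage transient on the coating day trace. Look for which part has changed:

1. A lower baseline with a similar swing suggests partly reduced PEDOT, so the pulse starts closer to −0.6 V. Hold the electrode at its original potential, or around +0.2 to +0.3 V versus Ag/AgCl, for a few minutes until the current levels off. Restored pulse performance would largely confirm it.
2. A steeper ramp from the same baseline suggests that drying or heat has tightened the PVA and slowed ion movement, or possibly that ethylene oxide has reacted with the hydrogel. Soak for another two or three days at 37 °C, then try about 20 cycles between −0.6 and +0.6 V at 100 mV/s.
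3. A larger instantaneous step points to series resistance, usually a connector or trapped air. Clean the contacts and rewet in degassed saline. Subtract this access voltage before judging against −0.6 V, as it isn't electrode polarisation.

If conditioning works, retest after a night at open circuit and after a long pulse train, because the benefit can fade. You'd also need a way to do it aseptically before relying on it for implants.

Even without recovery, the arrays should comfortably outperform bare platinum. Leave extra margin in tissue, recheck polarisation once implanted, and use lower current with longer pulses if your protocol allows. For the next batch, compare samples kept wet, dried only, and dried then sterilised, to see which step causes the loss.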